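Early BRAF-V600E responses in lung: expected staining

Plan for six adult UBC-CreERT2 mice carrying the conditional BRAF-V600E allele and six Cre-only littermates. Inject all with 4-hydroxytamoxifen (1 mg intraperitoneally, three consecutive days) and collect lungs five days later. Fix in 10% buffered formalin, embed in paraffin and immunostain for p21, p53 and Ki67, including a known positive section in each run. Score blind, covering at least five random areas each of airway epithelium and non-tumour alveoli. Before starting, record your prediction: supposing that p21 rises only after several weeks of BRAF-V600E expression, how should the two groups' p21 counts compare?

The lungs will be collected about a week after the first injection, too soon for a response that needs several weeks. That reasoning assumes, however, that BRAF-V600E expression starts with the injections.

CreERT2 can recombine at a low rate without ligand, so adult carriers may contain clones that have expressed the oncogene for weeks and could be p21-positive. Cre-only littermates do not control for this. To shift the counts appreciably, though, such cells would have to be common in normal-looking tissue. They are more likely to be sparse, with older alveolar clones forming hyperplasias or adenomas that non-tumour scoring excludes. Injection stress and Cre activity could also induce some p21, but both groups share these exposures.

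Under the stated supposition, p21 counts should be similar in the two groups, near the Cre-only background, in both airway epithelium and non-tumour alveoli. Occasional positive lesions should be recorded separately, whereas a widespread increase would argue against the supposed delay. Because body-wide BRAF activation can make mice seriously ill within days, they need close monitoring, with matched controls collected alongside any that reach a humane endpoint early.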